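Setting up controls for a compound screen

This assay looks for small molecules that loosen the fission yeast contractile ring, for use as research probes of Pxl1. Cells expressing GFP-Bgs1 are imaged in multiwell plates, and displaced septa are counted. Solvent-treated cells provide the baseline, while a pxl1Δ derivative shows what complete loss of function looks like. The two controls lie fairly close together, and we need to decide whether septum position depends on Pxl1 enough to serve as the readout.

Repeat the controls with untagged Bgs1 before rejecting the readout. GFP-Bgs1 partly corrects ring sliding and faulty septation in pxl1Δ, so the narrow window probably understates what losing Pxl1 does.

1. Grow wild type and the deletion, each with and without the reporter, in the same medium and solvent. A shared reporter alone cannot expose a benefit confined to the mutant.
2. Detect septa with Calcofluor White in every well, because two strains have no GFP.
3. Divide each septum's distance from the cell center by cell length, and record the fraction above 0.10. This makes long and short cells comparable.
4. Calculate the window, deletion minus wild type, for each background across independent cultures. Without the tag, expect roughly thirty percentage points. Measure the tagged window yourself, as knowledge of this rescue comes from a single construct.
5. Screen untagged cells if their window is reliably wider, since the reporter could also mask useful compounds.
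6. Apply the same check to any replacement positive control. GFP-Bgs1 reportedly also helps an rng2 mutant lacking its IQ motifs, although other mutants may respond differently.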